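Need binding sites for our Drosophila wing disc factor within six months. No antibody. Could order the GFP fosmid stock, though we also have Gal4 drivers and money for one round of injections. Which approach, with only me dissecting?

I'd order the GFP fosmid stock and do anti-GFP CUT&RUN. It should give near-native expression and needs tens of discs, whereas factor ChIP usually takes hundreds per replicate.

1. In the first two months, check that the GFP is nuclear and in the expected pattern, and start crosses to test rescue of a mutant. Meanwhile, practise on wild-type discs with H3K27me3 antibody.
2. In month three, pilot about 20 to 50 fresh wandering third instar discs per reaction, starting with rabbit anti-GFP at 1:100. Use untagged discs with the same antibody as your negative control.
3. If known targets or the expected motif appear, collect three replicates and sequence 5 to 10 million read pairs each, leaving two months for analysis or repeats. The fosmid adds DNA copies that your control lacks, so if peaks crowd its source interval, keep only those there with independent support, such as a strong motif at a distinct summit.

I'd spend the injection money now on a Targeted DamID construct at an attP site, because a usable stock takes two to three months. With your Gal4 drivers and a Dam-only control, it needs few discs and no antibody. Switch to it if the pilot fails or you need a small subset of cells, accepting resolution of several hundred bases or more.

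If the fosmid lacks known disc enhancers or tags the wrong isoform, use the injections for a CRISPR GFP knock-in instead, so check its map before ordering.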